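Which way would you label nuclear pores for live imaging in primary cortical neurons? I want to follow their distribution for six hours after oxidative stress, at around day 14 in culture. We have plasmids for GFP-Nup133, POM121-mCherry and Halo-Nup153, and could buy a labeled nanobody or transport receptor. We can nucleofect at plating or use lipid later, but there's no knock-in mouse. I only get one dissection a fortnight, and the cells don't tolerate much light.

I'd nucleofect Halo-Nup153 at plating and label it with JF646 or JFX650, because far-red imaging is gentlest and adds little oxidative stress. Keep expression low, ideally with a synapsin promoter, since excess Nup153 disturbs transport.

1. Start with 1 to 2 µg of DNA per few million cells, and check expression around day 7.
2. On day 14, label with 100 nM ligand for 30 minutes, wash, and return the cells to saved conditioned medium.
3. Choose dim cells with smooth rims, and take short stacks every 15 to 20 minutes at 37°C, preferably by spinning disk. You'll see clustering, but not reliably single pores.
4. Image unstressed cells identically, and stain untransfected sister coverslips with mAb414 to confirm any change.

Nup153 exchanges on and off pores, so lost signal needn't mean lost pores. Nucleofect some of the same dissection with GFP-Nup133, a stable scaffold marker that is better for confirming pore position, though it needs blue light. I'd skip POM121-mCherry, which can accumulate in other membranes, and the nanobody or receptor, which would need delivery into the cells.

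Keep spare wells for lipid transfection around day 10 to 12 in case expression fades, though late-made Nup133 will incorporate poorly. Pilot the stress dose in your actual imaging medium, since B27 antioxidants and pyruvate blunt peroxide.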